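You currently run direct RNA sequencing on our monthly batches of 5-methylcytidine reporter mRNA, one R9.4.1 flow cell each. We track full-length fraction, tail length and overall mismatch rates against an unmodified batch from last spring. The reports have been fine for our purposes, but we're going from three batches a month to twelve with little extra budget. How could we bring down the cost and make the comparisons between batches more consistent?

I'd barcode the batches and pool four per flow cell, keeping you at three cells a month. A few thousand reads per batch cover your metrics, although individual preparation adds some cost. Custom adapters with DeePlexiCon support four barcodes on R9.4.1.

For consistency, include an aliquot of one unmodified reference, stored at minus 80°C, in every pool, since last spring's data cannot reveal run variation. With four barcodes, that means a fourth cell, which is worthwhile. We should also fix the basecaller version, model, filters and tail analysis settings.

Because R9 direct RNA chemistry is being retired, consider validating pooling directly on RNA004, where SeqTagger supports larger pools. Rerun two or three previous batches first, as mismatch baselines will shift. If waiting for a pool delays release, reserve individual runs for urgent batches.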